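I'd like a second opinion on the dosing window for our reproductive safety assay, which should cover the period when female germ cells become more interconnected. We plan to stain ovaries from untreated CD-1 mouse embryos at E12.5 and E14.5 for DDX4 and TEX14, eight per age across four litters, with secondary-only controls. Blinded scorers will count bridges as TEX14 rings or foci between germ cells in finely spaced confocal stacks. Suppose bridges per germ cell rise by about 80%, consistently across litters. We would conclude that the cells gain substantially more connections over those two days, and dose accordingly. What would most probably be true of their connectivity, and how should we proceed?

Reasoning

Could the rise be a scoring accident? I doubt it. Blinding, four litters and fine stacks cover bias, litter effects and missed planes. Secondary-only controls cover stray secondary staining. I accept that countable TEX14 structures increase.

Can real connections increase that much? Bridges form through incomplete division, so each division adds one cell and at most one bridge. A cyst of n cells has n minus one bridges. Pairs give 0.5 bridges per cell, four-cell cysts give 0.75, and even huge cysts stay below one. An 80% rise therefore needs a starting value below about 0.56. That means groups averaging little more than two cells, followed by very large cysts. Is that likely? Germ cells have been forming cysts since about E10.5. Cysts also fragment, and divisions wind down as meiosis begins around E13.5. So the room for a real gain looks limited.

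What else could enter the count? When a bridge breaks or is discarded, its TEX14 may persist as a remnant. In a packed nest, that focus would still lie between germ cells. Remnants could accumulate while connections stay level or fall. What could be missed? Young bridges with little TEX14 may escape detection at E12.5 and become visible later. Both errors inflate the apparent gain, and both would repeat across litters. DDX4 staining cannot show whether a focus marks an open channel.

I think connectivity most probably changes far less than 80%, and it may be flat or declining. I'm fairly confident about the overestimate, but less sure of the true direction.

I would not set the window from these counts. I would first measure cytoplasmic continuity at both ages, for example by photoactivating a fluorescent protein in single germ cells and counting the cells it reaches. Meanwhile, I would provisionally dose from about E10.5 through E14.5, so that early cyst formation is covered.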